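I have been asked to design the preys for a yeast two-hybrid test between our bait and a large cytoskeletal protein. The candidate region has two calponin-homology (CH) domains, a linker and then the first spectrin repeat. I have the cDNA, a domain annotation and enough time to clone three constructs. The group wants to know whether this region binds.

I should start one prey inside CH2, just after its first helix, and run it through the first repeat. Cutting only between domains protects folding, but any inhibitor within CH2 stays in every prey carrying that domain. In β-spectrin, this helix can keep binding barely detectable even with CH1 gone. My second prey will be identical except for restoring the helix, and my third will cover the whole region. I'll compare them across 0–200 mM 3-aminotriazole. Outside β-spectrins the internal cut is only a hedge, which the matched pair will test.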